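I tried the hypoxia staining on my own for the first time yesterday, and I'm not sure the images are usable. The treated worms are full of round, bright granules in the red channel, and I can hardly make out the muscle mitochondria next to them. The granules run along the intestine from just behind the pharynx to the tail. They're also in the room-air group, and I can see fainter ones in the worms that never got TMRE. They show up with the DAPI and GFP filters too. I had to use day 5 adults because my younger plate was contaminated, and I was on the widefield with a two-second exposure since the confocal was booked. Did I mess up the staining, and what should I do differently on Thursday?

Your staining probably isn't at fault. Those are autofluorescent gut granules, which is why they appear without dye and through several filters. They take up TMRE too, and older worms and widefield haze make them more obtrusive. Yesterday's images may still be usable where muscle lies clear of the gut.

On Thursday, use day 1 adults and the confocal if possible. Give them an hour on seeded, dye-free plates before hypoxia to clear the gut lumen, then image head muscle ahead of the intestine, which also works on widefield. Set the exposure on room-air muscle, aiming for a few hundred milliseconds, and keep it fixed.

Bring unstained worms again, plus stained ones treated with FCCP. If the muscle signal fades with FCCP, your staining is working.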